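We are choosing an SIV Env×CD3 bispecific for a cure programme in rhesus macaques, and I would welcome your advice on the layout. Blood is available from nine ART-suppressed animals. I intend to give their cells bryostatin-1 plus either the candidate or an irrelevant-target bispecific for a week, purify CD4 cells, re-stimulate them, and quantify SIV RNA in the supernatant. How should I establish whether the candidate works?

Measure what bryostatin-1 does alone in every animal. A PKC agonist can deplete or desensitize responsive cells, lowering RNA at re-stimulation. An untreated comparator would credit that loss to your candidate. Your matched control avoids this, but cannot distinguish a failed candidate from one with little signal left to remove.

1. Divide each animal's cells into vehicle (V), bryostatin alone (A), bryostatin plus control bispecific (C), and bryostatin plus candidate (T). Use replicates, matched bispecific concentrations, and antiretrovirals throughout.
2. On day seven, purify CD4 cells. Re-stimulate equal viable numbers from all four arms for three days.
3. Calculate A/V. Flag animals whose drop exceeds replicate variation, under a rule set before you see T.
4. Confirm that C/A is near one. A departure suggests target-independent effects of engaging CD3.
5. Calculate 100 × (1 − T/C) from replicate medians and apply a rank test. Check that C sits far enough above the quantification limit to reveal another drop.
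6. Present all animals together and by flag. A null result in a flagged animal is inconclusive about killing.

Sample extra animals if you can. If half cannot show an effect, pooling roughly halves the mean log reduction, and a pilot in other animals will not identify them. If blood is short, omit A and use C/V, remembering that sharing C between the ratios lets noise exaggerate group differences.

The supporting evidence is thin and comes from human cells, so your V and A arms are the check on whether it applies here. The mechanism is unsettled and flags are not proven to predict non-response, so never exclude an animal on that basis. Finally, lower RNA does not prove cell death, and proviruses that first activate at re-stimulation can obscure real killing.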